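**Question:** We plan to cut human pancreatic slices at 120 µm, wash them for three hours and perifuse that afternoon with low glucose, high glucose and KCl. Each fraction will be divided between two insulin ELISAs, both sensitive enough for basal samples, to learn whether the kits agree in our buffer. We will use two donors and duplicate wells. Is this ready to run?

**Best answer:** People will worry that donors differ, but both kits read the very same fractions, so that cancels out.

A subtler issue is that you are stimulating tissue soon after wounding it, when cells often underperform. Newly cut pancreatic slices respond weakly to glucose, probably from stress, which is why donor baselines are taken after about 24 hours in well-oxygenated culture.

That misleads only when secretion is taken to describe the donor or the tissue. Your conclusion concerns the kits. Your slices may well respond less, but whatever insulin reaches a tube, both assays should report the same concentration. Run that afternoon as planned, mix each fraction before dividing it, and compare the paired readings.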